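How can a sample pass its test and still fail at its job? Consider protecting a protein against freezing. A little soap-like additive can stop light scattering from rising after the thaw, yet rescue almost nothing. The clumps have already formed, and halting their growth takes much less additive than preventing them.

Or consider making heart valve lining cells from stem cells. They can stain correctly on day ten and lose that identity by day sixteen, probably because two of the growth factors used also encourage the change. Both tests ask less of the sample than the experimenter will.

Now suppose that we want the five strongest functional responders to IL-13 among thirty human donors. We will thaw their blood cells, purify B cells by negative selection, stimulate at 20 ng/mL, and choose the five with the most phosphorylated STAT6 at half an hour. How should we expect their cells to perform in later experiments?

Again we are setting the easier test. Phosphorylation corresponds to the flat trace or the day-ten stain, and gene induction to soluble protein or lasting identity. We should suspect that some of our five will disappoint.

The particular reason has to be learned. People make varying amounts of a short-tailed IL-13Rα1, which triggers pSTAT6 while suppressing later responses. Too few donors have been examined to say how many we would misplace.

So choose on next-day CD23, a surface protein that IL-13 induces. Culture each donor's B cells for 24 hours with and without 20 ng/mL cytokine, and rank on the difference in the percentage of live B cells that are CD23-positive. Keep pSTAT6, from a separate aliquot, as supporting information.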